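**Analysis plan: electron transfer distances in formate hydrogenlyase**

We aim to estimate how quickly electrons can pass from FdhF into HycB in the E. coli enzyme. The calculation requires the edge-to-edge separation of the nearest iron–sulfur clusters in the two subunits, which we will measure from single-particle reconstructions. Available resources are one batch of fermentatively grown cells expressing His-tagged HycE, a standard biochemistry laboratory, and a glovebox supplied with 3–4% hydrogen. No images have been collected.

**Sample.** The distance can only be measured in particles that contain FdhF. We will therefore work in air from lysis to grid freezing. The glovebox would protect the cofactors, but purification under hydrogen removes virtually all FdhF, which further imaging cannot remedy.

**Acceptance.** After LMNG solubilisation and nickel affinity purification, we will retain the earlier major size-exclusion species. Imaging will proceed only if an 80 kDa band co-elutes with the Hyc subunits and mass spectrometry identifies FdhF. Hydrogenase activity will not be a criterion, since air lowers uptake about 20-fold.

**Measurement.** Occupancy will be partial, so we will classify for FdhF density, refine that subset, and measure the shortest cluster separation across the interface.

**Interpretation.** Distances and derived rates will be labelled as applying to the air-exposed complex. We will not extend the calculation to the [NiFe] site or proximal cluster, which would require anaerobic material. Because the retention evidence comes from one laboratory, we will measure FdhF yield from 10–20 g of cells before scaling up.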